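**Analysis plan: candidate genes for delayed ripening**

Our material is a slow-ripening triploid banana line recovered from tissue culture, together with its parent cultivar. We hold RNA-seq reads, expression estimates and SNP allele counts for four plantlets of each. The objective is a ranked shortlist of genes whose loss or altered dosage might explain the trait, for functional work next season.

The shortlist depends on a complete deletion map. Plantlets may be chimeric or carry different deletions, so pooling or requiring agreement could remove the line's predominant deletion and all its genes.

1. We will select sites heterozygous in all parental replicates, with depth above 10 and more than five reads per allele.
2. We will scan each derived plantlet separately for allele loss across neighboring genes, including partial loss. Comparisons among parental samples will set the background.
3. After restoring cluster-filtered SNPs, we will check whether the remaining heterozygous sites approach 1/2. Regions found in just one plantlet will be retained.
4. We will sequence two sites per region in genomic DNA to exclude allele-specific expression, and confirm copy number by digital PCR.
5. We will genotype dozens of plants, in several organs, alongside parental controls.
6. We will rank genes by their region's prevalence in that survey, then by expression and annotation. Point mutations will enter only if all replicates agree.

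The ranking will miss unexpressed or homozygous regions and will not establish causation.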